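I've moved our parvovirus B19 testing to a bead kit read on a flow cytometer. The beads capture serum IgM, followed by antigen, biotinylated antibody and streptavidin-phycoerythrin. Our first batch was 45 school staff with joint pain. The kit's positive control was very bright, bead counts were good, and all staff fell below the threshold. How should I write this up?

First establish that the beads can detect a real case. That bright control may be biotinylated IgM, which picks up fluorescent streptavidin even if the antigen or detection antibody has failed and all true positives stay dark. Good bead counts cannot exclude this.

Get a modestly but reliably positive B19 IgM serum, confirmed by another laboratory, and repeat the batch with it and a negative serum. Write up the negatives only if it clears the threshold in that batch. Otherwise, retest with another validated assay. Keep both sera in every run, especially after lot changes.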